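To grow a biofilm that survives rinsing, microbiologists seed coverslips with the mouth bacterium Porphyromonas gingivalis. Heavy seeding can give cloudy wells and bare coverslips, whereas dilute seeding establishes well. Nobody knows why, but the pattern is widespread: useful output peaks at a moderate input.

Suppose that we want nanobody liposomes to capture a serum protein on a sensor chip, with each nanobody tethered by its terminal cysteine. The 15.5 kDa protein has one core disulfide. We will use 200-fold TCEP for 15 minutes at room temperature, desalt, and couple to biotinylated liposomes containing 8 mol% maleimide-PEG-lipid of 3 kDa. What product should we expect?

These inputs are also set high on the assumption that more is safer, although surplus drive can divert material into unwanted forms. The cases match in pattern only.

| Part | Biofilm | Conjugate |
|---|---|---|
| Strong input | Dense inoculum | Long reduction, dense maleimide |
| False comfort | Cloudy wells | Little free protein |
| What falls | Attached cells | Singly tethered protein |

Expect that much of the product may run near 25 kDa, consistent with three lipids, probably because TCEP opens even the buried disulfide. Its orientation could then be wrong for capture.

To favour the 18.5 kDa single conjugate, reduce for 5 minutes, or 15 on ice, and desalt promptly. Replace half the maleimide-lipid with methoxy-PEG-lipid, leaving 4 mol%. Check band size and uncoupled protein on a gel before dialysis, then test binding.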